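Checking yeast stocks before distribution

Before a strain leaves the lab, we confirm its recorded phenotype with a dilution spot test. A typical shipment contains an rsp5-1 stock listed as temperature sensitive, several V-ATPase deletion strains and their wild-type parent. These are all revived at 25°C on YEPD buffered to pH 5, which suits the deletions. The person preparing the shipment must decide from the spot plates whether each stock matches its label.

Whether a temperature is restrictive depends on the medium. Both rsp5-1 and glc7-12 grow at 37°C on pH 5 YEPD, so testing on the revival medium alone could make you discard a correct stock as a revertant.

1. Spot the conditional strain and its parent on buffered and unbuffered YEPD at 25°C and 37°C. This separates an effect of the medium from a faulty stock.
2. Accept rsp5-1 if it grows on both media at 25°C but only on buffered plates at 37°C. That is the expected pattern of suppression.
3. If it grows on both at 37°C, check the genotype and incubator, because unbuffered YEPD should remain restrictive.
4. Confirm vma deletions by poor growth at pH 7.5, since pH 5 supports them.
5. Keep a separate expectation for any rsp5-1 vma double mutant. It should grow very poorly at 37°C even at pH 5.
6. Record the medium on the shipping sheet so the recipient can repeat the test.

The evidence is qualitative and limited to these two alleles. For others, let step 1 decide.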